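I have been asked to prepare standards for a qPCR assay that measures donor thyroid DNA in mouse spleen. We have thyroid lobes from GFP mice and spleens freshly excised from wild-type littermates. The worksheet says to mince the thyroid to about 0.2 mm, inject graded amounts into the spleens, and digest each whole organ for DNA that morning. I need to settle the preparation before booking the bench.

Seeing thyroid cut that small makes me pause. In a living mouse's spleen, such fragments tend to disappear over the following weeks, possibly because cutting injures too many of their follicles and capillaries. Circulation returns in about two days, so the shorter oxygen path probably buys little. For a lasting graft, I would push 0.7 mm pieces through a 20G needle and check survival in a pilot, since laboratories have had mixed results.

These spleens, however, are already out of the animals and go straight into lysis buffer. Nothing has to survive or reconnect to vessels, and a torn follicle still contributes its DNA. Fine mincing actually helps me, because it makes the suspension easier to divide evenly and quicker to digest.

I will follow the worksheet. I will weigh the thyroid, mince it to 0.2 mm, and suspend it in a known volume, mixing before each withdrawal. I will inject each spleen inside its digestion tube to catch leakage, keep one uninjected as a blank, and digest them all completely.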